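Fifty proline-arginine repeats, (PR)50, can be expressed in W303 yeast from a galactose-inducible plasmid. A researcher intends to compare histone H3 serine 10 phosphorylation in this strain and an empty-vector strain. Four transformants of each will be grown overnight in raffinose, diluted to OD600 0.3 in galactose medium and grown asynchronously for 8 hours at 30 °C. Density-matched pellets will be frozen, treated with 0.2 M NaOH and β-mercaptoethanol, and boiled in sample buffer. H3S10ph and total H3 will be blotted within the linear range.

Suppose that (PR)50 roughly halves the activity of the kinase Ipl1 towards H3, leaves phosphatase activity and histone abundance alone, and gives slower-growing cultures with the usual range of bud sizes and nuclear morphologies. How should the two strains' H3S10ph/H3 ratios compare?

I need to ask what separates these cultures besides Ipl1 activity. H3S10 phosphorylation peaks in mitosis, so an asynchronous blot depends on the mitotic fraction, and dividing by total H3 does not cancel that. To hide a halving, the slower strain would need roughly twice the proportion of mitotic cells. That should appear as an accumulation of large-budded cells, while a serious G1 delay, which would exaggerate the drop, should give excess unbudded cells. The usual bud sizes and nuclear morphologies argue against either.

I also wonder whether matching by density misleads if cell sizes differ, or whether phosphate is lost during harvest. Total H3 corrects for unequal input, and with identical handling and unchanged phosphatase activity, losses should be proportionally similar.

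That leaves the balance of kinase and phosphatase. In a simple steady state, halving the kinase rate takes 10% occupancy to about 5%, or 50% to 33%. Only near-complete phosphorylation would conceal the change.

I therefore expect a clearly lower H3S10ph/H3 ratio with (PR)50, roughly 0.5 to 0.7 times that of the empty-vector strain.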